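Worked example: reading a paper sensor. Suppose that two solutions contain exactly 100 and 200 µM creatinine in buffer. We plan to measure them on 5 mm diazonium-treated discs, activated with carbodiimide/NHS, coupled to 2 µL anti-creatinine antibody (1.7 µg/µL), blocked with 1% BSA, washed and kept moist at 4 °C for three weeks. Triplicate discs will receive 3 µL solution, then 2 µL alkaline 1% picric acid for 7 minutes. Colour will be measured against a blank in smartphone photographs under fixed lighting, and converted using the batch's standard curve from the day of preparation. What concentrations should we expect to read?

The colour comes from the Jaffe reaction, in which creatinine and alkaline picrate form an orange product. The antibody holds creatinine on the paper but does not generate the signal. An old standard curve remains valid as long as a given sample still produces the same colour.

Could three weeks of storage have weakened that response? The discs would have to lose substantial binding activity, and the lost binding would have to reduce the creatinine available for development. The first is unlikely, because antibodies generally tolerate weeks in cold, moist conditions, and covalent attachment prevents leaching. The second does not follow in this procedure, because there is no wash between sample and reagent. The 3 µL portions deliver 300 and 600 pmol of creatinine, and all of it stays on the disc to meet the picrate, whether bound or free. A modest loss of antibody activity would therefore barely affect the colour.

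The picrate is added at the time of measurement, so it has not aged on the discs. Development time and lighting are fixed, and the blank accounts for background colour in the paper.

We should expect readings of about 100 and 200 µM, with ordinary scatter among the triplicates and a visibly or measurably deeper orange for the stronger solution.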